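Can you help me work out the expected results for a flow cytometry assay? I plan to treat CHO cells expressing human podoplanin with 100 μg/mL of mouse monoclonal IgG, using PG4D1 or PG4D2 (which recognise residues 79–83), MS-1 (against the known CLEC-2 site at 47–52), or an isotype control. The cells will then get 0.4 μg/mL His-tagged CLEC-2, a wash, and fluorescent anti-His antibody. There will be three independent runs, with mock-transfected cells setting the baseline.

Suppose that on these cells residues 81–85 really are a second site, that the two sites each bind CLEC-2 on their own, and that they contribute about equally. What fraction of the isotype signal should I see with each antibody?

A podoplanin molecule first meets IgG at about 670 nM, which should occupy its epitope within minutes for a typical nanomolar-affinity antibody. CLEC-2 follows at roughly 15 to 20 nM, too little to compete appreciably. PG4D1 and PG4D2 overlap the second site at residues 81–83, while MS-1 covers the first.

The bound antibody might also obstruct the other site. Thirty residues of extended, glycosylated chain span roughly 6 to 9 nm, less than a whole IgG but more than the 4 to 5 nm width of its binding tip. The chain is flexible, has little folded structure to distort, and needs to admit only a small lectin domain. Some hindrance is plausible, but lowering the signal from 50% to 25% would require losing half the binding at the free site. A smaller effect is more likely.

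During the waits, a warm cell could cluster and internalise antibody-bound podoplanin, removing both sites together. Ordinary staining on ice largely prevents this. Some CLEC-2 will also dissociate during washing, but independent sites should lose it at the same rate whether or not their neighbour is blocked.

The expected signal is therefore about 50% of isotype for each of PG4D1, PG4D2 and MS-1, calculated as (antibody minus mock) divided by (isotype minus mock), with the cells kept cold. Modest steric hindrance could put the values somewhat below half. Combining MS-1 with either PG4D antibody should bring the signal close to the mock baseline.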